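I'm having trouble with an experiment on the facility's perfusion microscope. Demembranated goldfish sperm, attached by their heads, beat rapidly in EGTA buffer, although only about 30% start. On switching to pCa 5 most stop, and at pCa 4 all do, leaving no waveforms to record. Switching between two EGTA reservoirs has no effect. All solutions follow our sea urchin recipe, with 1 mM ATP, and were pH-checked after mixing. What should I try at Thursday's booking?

I'd try much less ATP first. In zebrafish, more ATP speeds the beat but starts fewer cells, especially at pCa 4, where even 0.2 mM can prevent beating. Goldfish may differ, but this could explain both your problems.

Compare 50, 100, 150 and 200 µM ATP with your 1 mM, in EGTA and at pCa 4, all with 50 µM ADP to reduce variation in frequency. Use whichever gives the most steadily beating cells at pCa 4 in every reservoir, accepting the slower beat. Beforehand, check free calcium and MgATP in MaxChelator, as small errors matter when calcium nearly saturates EGTA.

If calcium still stops them, try pCa 8, 7, 6.5, 6 and 5.5. Your EGTA switch already makes a flow artefact unlikely. First, take one field from EGTA to pCa 5 and back, recording throughout, since the last beats before arrest may show the waveform change you want. If the same cells restart, the inhibition is reversible and you can run the series, returning to EGTA between steps.

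If they stay stopped, suspect calcium-activated proteolysis or tails sticking to the glass. Stuck tails won't swing with the flow, and blocking with about 1 mg/mL BSA after the heads attach should help. For proteolysis, try 10 µg/mL leupeptin and shorter exposures.

The ATP series is worth running on an ordinary microscope before the booking. If the starting rate stays low, compare 15, 30 and 60 seconds in 0.04% Triton, with fresh DTT and ATP.

If the cells go straight from beating to arrest even at low ATP, the fraction arrested and the arrest shape at each pCa are useful results.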